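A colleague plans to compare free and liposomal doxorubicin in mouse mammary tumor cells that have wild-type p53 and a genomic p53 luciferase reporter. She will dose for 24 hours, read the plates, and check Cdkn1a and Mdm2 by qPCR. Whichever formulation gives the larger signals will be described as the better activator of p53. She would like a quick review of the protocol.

A reporter or target transcript records transcription, whatever has caused it. Doxorubicin activates integrated p53 reporters in human cells with no functional p53, though less strongly than aclarubicin does, and it would be unsurprising if mouse cells responded similarly. Her qPCR could share the problem, given that the fellow intercalator CBL0137 raises endogenous targets mostly without p53. Experience is mixed across laboratories, so she should establish how this particular line behaves.

The protocol needs a matched pool of verified Trp53 knockout clones. Both genotypes should receive a finely spaced series of each formulation, vehicle, empty liposomes and bleomycin for 24 hours, followed by luciferase and qPCR measurements. Bleomycin breaks DNA and should give a response only where p53 is present. She should tabulate treated minus vehicle as well as treated divided by vehicle, as a very low knockout baseline can make a small output look impressive.

I would approve the plan with that arm added, and have her rank the formulations for p53 activation only on responses that the knockout removes.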